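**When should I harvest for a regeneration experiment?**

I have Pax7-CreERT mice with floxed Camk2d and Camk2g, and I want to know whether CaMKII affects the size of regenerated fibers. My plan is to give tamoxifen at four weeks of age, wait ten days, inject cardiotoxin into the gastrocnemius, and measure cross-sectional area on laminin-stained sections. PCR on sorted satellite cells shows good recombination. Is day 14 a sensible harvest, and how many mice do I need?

**Best answer:** Day 14 is fine, but count it from a second injury. CaMKII can remain in quiescent satellite cells for at least three months after deletion, and existing fibers retain intact genes. Your repair would begin with protein available, biasing you toward no effect. A preparatory injury should dilute it through division and rebuild fibers with knockout nuclei.

For every genotype, including Cre-only controls:

1. Give tamoxifen for six consecutive days, then weekly until week 8.
2. Inject cardiotoxin at week 8 and allow eight weeks of repair.
3. At week 16, isolate myoblasts from a separate cohort's injured muscles and confirm CaMKII loss by western blot. PCR cannot show this.
4. Once loss is confirmed, reinjure the same muscle in the remaining mice.
5. Measure whole sections 14 days later.

Start with six to eight mice per group, since fibers may be only 10–15% smaller. Both fibers and stem cells will carry the deletion, so you cannot claim a stem-cell-specific defect. The evidence for persistence is preliminary, but you can check by blotting freshly isolated satellite cells after tamoxifen.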